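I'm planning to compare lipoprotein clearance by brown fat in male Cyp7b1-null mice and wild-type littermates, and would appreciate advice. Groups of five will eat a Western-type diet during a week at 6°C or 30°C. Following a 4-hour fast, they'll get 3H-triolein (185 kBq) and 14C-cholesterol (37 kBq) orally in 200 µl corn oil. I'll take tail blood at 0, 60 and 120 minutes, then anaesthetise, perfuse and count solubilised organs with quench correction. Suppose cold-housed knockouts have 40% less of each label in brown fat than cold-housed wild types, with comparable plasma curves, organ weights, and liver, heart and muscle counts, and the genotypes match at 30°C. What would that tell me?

It would tell you that Cyp7b1 is needed for brown fat to reach its full uptake of dietary lipoprotein lipid during cold adaptation, with no detectable requirement at thermoneutrality.

Since Cyp7b1 contributes to bile acid synthesis, it is natural to wonder whether the knockouts simply absorbed less of the oral dose. But a shortfall large enough to cut brown fat counts by 40% should also lower the plasma curves or the counts in liver, heart and muscle. Those all match, so tracer supply does not explain the deficit. Comparable organ weights also exclude a smaller depot, and perfusion removes label in trapped blood.

The 3H mainly follows fatty acids released by lipoprotein lipase, whereas the 14C mainly follows uptake of chylomicrons and their remnants. An equal fall in both therefore points to reduced overall processing of triglyceride-rich lipoproteins in brown fat. The match at 30°C, where the tissue is largely inactive, shows that the defect emerges when cold raises its demand for fuel.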